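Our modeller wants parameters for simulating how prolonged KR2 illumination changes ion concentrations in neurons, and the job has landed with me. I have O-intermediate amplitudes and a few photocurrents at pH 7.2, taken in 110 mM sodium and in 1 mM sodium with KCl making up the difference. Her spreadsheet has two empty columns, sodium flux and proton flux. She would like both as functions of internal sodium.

Those columns assume that potassium does nothing. KR2 can pump it weakly at around 100 mM, and neurons are full of it. If I book the entire low-sodium response as sodium or protons, the simulation will exaggerate sodium depletion or predict a pH shift that may never happen.

My priority is therefore a baseline with 1 mM sodium and no potassium, filled out with N-methyl-D-glucamine, which isn't transported. I'll rerun both existing conditions beside it at equal ionic strength and pH. The surplus in KCl goes to potassium, provided it also rises in a potassium titration at unchanged sodium. Matching the buffers should deal with the open possibility of a plain salt effect.

I also can't convert O heights into fluxes. Alkaline pH can restore O at low sodium with little change in current kinetics, so missing O earns no entry in the proton column.

The numbers must come from whole-cell voltage clamp, with ions varied in the pipette, where this outward pump gets its supply. I'll include intermediate sodium levels for her curves, and use trafficking signals at both ends if currents are tiny. A double-exponential fit at light-off gives me amplitudes and time constants for τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Short of saturation, a real substrate should lift the stationary current and reduce τ.

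For protons, I'll span internal pH 6 to 9 at low sodium, with an established proton pump as my positive control. I expect no change for KR2. Any loss in acidic bath solution without slowing could be inactivation. Finally, I'll line up spectra and flash-evoked currents at matching sodium and pH, weighting components by their charge, Aτ.

I'll request a potassium column and warn her that labs have reached different answers, so our construct needs these checks first. Very high-affinity proton transport and residual sodium at alkaline pH stay listed as uncertainties.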